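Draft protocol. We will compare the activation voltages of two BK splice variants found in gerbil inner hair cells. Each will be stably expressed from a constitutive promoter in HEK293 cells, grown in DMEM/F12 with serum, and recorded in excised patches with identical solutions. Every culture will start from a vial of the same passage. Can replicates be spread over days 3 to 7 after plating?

Comments. Drift between passages is no concern, since all vials match.

A week in ordinary medium does recall a problem of cells whose mature state needs a continuing input. Cultured gerbil inner hair cells stay recordable for eight days, but millimolar calcium suppresses their resting transducer current. BK disappears by about day 5 and the immature rectifier I_K1 returns, while 40 µM calcium helps preserve BK.

That process requires a transducer current to withdraw. HEK293 cells have no hair bundles, and their BK expression comes from the promoter you supplied, so your schedule can stand.

1. Grow both lines in the usual medium.
2. Record both variants on each chosen day, alternating their order.
3. Fit each patch's activation curve, and treat independent cultures as replicates.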